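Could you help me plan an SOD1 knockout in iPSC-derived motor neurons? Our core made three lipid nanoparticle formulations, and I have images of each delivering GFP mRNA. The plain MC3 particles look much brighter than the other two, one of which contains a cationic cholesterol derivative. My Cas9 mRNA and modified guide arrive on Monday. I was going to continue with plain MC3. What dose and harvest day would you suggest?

Your images arise when particles release one short mRNA and the neurons translate it. A knockout requires long Cas9 mRNA and a small guide to function together, and changing to that cargo can overturn even a severalfold lead in brightness. How often this happens is unknown, so take all three formulations forward in small amounts.

Package Cas9 mRNA and your guide at equal mass in each. Apply 125 ng total RNA per 20,000 neurons in 100 µL, plus a lower dose in case editing saturates, with at least three wells apiece. Harvest around day 14, since neuronal indels build slowly, and record viability before sequencing SOD1.

At each dose, divide each alternative's mean indel fraction by that of plain MC3. A ratio above one favors the alternative, however faint its images were. Repeat with new particles and another differentiation before scaling up, and let toxicity and price settle any gap within batch variation. If you later alter the payload, compare again.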